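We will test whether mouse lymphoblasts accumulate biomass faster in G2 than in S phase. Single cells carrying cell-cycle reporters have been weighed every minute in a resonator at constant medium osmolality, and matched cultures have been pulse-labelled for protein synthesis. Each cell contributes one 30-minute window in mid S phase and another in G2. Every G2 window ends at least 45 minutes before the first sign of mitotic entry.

Buoyant mass slopes can overstate biosynthesis when a fitting window includes early mitosis, because cells then swell and may take up solutes along with water. In that case, we would need to remeasure with swelling inhibited and verify that the inhibitor spared translation. Here, both windows close well before mitosis begins. Mitotic swelling cannot contribute to either slope, so the ordinary analysis applies and no inhibitor arm is needed.

We will fit a straight line to mass against time in each window and divide the slope by that window's mean mass. This keeps the larger size of G2 cells from being mistaken for faster growth per unit mass. Each cell will yield one G2-to-S ratio, and we will report the mean ratio with a confidence interval that accounts for cells sharing a culture.

A ratio reliably above one will be read as faster net biomass accumulation per unit mass in G2. Protein labelling will be presented alongside it as a separate measure, since mass gain reflects synthesis and uptake minus losses.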